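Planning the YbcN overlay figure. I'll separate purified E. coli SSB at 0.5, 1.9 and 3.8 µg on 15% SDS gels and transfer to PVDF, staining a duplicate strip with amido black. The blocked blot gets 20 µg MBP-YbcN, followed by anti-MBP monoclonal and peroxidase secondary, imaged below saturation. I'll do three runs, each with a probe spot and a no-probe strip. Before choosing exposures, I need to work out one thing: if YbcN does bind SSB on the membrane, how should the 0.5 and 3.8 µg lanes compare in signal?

The obvious expectation is that the 3.8 µg lane gives the stronger band at about 19 kDa. It holds 7.6 times as much SSB as the 0.5 µg lane, and both see the same probe solution, so more target should capture more MBP-YbcN.

That could fail if the membrane were already full at the lowest load. PVDF holds roughly 100–200 µg of protein per square centimetre, which is several micrograms or more over the area of a band. The 0.5 µg load is well below that, although the top load may transfer or be retained somewhat less efficiently. The amido black strip will show the actual gradient.

Running out of probe could also flatten the response. At roughly 60 kDa, 20 µg of fusion is about 330 pmol, against about 26 and 200 pmol of SSB monomer in these two lanes. Only a fraction of blotted SSB will be accessible, so severe depletion is unlikely, and any depletion lowers the free probe for all lanes. Crowding in the dense band and local peroxidase substrate consumption could compress the ratio, but should not erase it at these loads.

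The expectation holds. The 3.8 µg lane should be clearly stronger, probably by severalfold though not necessarily the full 7.6, with 1.9 µg in between. I'll set the exposure to keep the 3.8 µg band unsaturated and take a longer one if the 0.5 µg band is faint.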